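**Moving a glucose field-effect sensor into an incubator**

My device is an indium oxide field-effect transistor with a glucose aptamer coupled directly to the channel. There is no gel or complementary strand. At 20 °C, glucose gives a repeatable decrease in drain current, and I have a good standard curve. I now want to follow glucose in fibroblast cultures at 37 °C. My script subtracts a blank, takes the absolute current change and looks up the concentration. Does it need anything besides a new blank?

**Best answer**

It needs a complete calibration in culture medium at 37 °C, and you should remove the absolute value.

Glucose has no charge. Your channel senses the aptamer's charged backbone moving when glucose binds, and that movement depends on how the empty aptamer was folded. At another temperature, it may already resemble the bound form and give no signal, or start from a shape that makes it move the opposite way. Binding can persist throughout. A blank only resets the starting current, and taking absolute values would conceal a reversal.

I would proceed as follows.

1. Hold one chip successively at 20, 25, 30, 35 and 37 °C in glucose-free medium. Using the same chip keeps device variation out of the comparison.
2. Once the current is stable at each temperature, add glucose in rising steps. Start with about 15 minutes per step and confirm that the reading levels off. Do this in triplicate, with a nonbinding sequence as a control.
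3. Fit each signed current change S to S = Smax·c/(K + c), where c is glucose concentration. Both the limiting response Smax and the apparent dissociation constant K can change with temperature.
4. Accept either direction if it is repeatable, follows dose and is not close to vanishing at 37 °C. Have the script compute c = K·S/(Smax − S) from that temperature's fit and flag readings near saturation.
5. If the warm response is flat, screen other aptamers, or read withdrawn samples at a temperature where this one works and is calibrated. Titration calorimetry at several temperatures can distinguish silent binding from lost binding.

The direct evidence for reversal comes from cortisol aptamers in hydrogels on organic transistors. Your sensor also depends on shape change, so the reasoning carries over, but which direction means compaction depends on the device. The titrations will show what yours does.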